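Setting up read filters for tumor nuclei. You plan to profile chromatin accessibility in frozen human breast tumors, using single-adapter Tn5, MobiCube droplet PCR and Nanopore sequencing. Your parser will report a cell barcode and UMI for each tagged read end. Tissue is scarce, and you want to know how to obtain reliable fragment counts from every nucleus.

With this chemistry, GM12878 cells yield identical UMIs on about four fifths of dual-barcode reads. A filter demanding two different UMIs therefore wastes about half of their usable reads. That share isn't established for tumors, but keeping such reads is the place to start.

Sample about 100,000 reads ahead of any clipping filter. Confirm that matched UMIs are varied and that matching greatly exceeds the rate after shuffling UMIs within each nucleus. Then pass reads with an unambiguous whitelisted barcode and a once-aligning insert, regardless of UMI agreement, and remove duplicates by barcode and coordinates.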